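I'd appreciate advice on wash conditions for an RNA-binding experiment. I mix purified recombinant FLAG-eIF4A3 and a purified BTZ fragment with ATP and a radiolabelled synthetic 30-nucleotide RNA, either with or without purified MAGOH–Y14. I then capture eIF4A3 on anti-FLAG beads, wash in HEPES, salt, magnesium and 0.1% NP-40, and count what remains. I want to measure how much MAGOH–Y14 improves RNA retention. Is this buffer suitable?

Keep your mild buffer and run the comparison as planned. Gentle washes mislead in splicing extracts, where eIF4A3 can retrieve RNA through its association with spliceosomes without having clamped onto it. There, 1% Empigen BB removes the loose association while the locked eIF4A3–MAGOH–Y14 complex survives uncrosslinked. Your mixture contains only purified components, so there are no spliceosomes to provide that route.

Subtract the counts from a no-bait control, divide by total input counts, and compare retention with and without MAGOH–Y14. Match the wash times across replicates, and include a no-ATP control.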